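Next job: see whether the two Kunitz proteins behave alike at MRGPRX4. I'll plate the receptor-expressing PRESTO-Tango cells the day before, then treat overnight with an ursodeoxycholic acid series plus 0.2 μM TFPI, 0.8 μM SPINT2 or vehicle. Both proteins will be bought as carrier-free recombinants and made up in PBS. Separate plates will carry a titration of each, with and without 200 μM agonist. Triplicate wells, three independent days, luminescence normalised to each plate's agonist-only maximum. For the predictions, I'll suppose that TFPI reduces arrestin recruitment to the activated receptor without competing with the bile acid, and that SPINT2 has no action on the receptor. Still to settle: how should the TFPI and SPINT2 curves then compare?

I first wonder whether enough protein reaches the cells. Carrier-free proteins can stick to plastic, but these doses are several micrograms per millilitre or more, so adsorption is unlikely to remove most of either. Losses would matter mainly at the bottom of the titrations. Nor could either protein soak up much of a 200 μM bile acid dose.

Next I follow the signal: arrestin brings TEV protease to the receptor, releasing a transcription factor that drives luciferase. Could two protease inhibitors block that step? Kunitz domains inhibit serine proteases, whereas TEV is a cysteine protease, and it sits in the cytosol, away from the added proteins. I can dismiss that. Normalising to agonist-only wells also preserves any inhibition.

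On my assumptions, I expect TFPI to lower the plateau of the ursodeoxycholic acid curve, with inhibition that extra agonist cannot overcome. The EC50 may change little, although receptor reserve could produce some rightward shift. The SPINT2 curve should overlap vehicle. At 200 μM agonist, TFPI should give a descending titration while SPINT2 stays near 100%. Without agonist, both should stay near baseline, unless TFPI also suppresses constitutive activity.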